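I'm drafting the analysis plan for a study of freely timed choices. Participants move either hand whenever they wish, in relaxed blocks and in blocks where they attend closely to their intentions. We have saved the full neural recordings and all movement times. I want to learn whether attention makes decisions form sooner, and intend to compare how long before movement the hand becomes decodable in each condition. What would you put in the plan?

Make forecasting the primary test. Attention might merely slow the signal's relaxation, lengthening the rise before movement without advancing any decision.

In each condition, place past-only windows at fixed intervals, ignoring when movements come. Predict left, right or neither over several horizons, retaining natural proportions. Compare the held-out log loss that neural activity saves for hand choice.

Then simulate each condition's fitted dynamics, gating movements randomly at its observed rate. If the onset gap reappears, it doesn't demonstrate earlier decisions. Permuted labels cannot test this. These steps remain unvalidated on recordings, so pilot them on simulated data.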